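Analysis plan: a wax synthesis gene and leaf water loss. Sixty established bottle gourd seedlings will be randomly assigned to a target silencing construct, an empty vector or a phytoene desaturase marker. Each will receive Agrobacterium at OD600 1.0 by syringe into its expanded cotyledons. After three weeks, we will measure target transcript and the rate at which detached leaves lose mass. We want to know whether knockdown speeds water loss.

Most people would keep the standard injection density and compare the target group directly with the empty-vector group. That is appropriate here.

A dense inoculum becomes a problem when germinated bottle gourd seeds soak in it for a day, where OD600 1.0 silences far fewer seedlings than 0.4. Although our species is the same, these plants are established and will be injected. The soak optimum gives no reason to leave the customary 0.8–1.0 range.

The plant will be the experimental unit. We will report the proportion of marker plants that bleach and compare target transcript between the other two groups to confirm knockdown. For each plant, we will detach one leaf from the same node, weigh it at fixed intervals, and express loss as a percentage of starting mass per hour. The primary estimate will be the difference in mean rate between target and empty-vector plants, with a 95% confidence interval.

We will inject all groups at OD600 1.0 and analyse them as assigned, with no additional density groups.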